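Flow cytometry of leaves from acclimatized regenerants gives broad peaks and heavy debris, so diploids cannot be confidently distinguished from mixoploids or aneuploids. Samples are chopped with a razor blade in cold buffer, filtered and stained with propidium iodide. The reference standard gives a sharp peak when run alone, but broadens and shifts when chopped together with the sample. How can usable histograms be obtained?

The change in the standard points to leaf metabolites, probably phenolics, damaging nuclei and interfering with staining.

1. Switch to Woody Plant Buffer, which contains PVP-10 and metabisulfite, or supplement yours with 1 to 2% PVP and fresh 10 mM sodium metabisulfite.
2. Use about 20 mg of young, newly expanded leaf per mL of ice-cold buffer. Chop briefly with a new blade, since overchopping releases more inhibitors.
3. Filter through 30 to 50 µm mesh, add PI and RNase at 50 µg/mL each, and run after about 10 minutes on ice.
4. Run slowly, trigger on PI fluorescence, gate out debris and doublets, and collect at least 5,000 nuclei per main peak.

Aim for CVs below 3% (5% at most), with the co-chopped standard close to its solo position. If interference persists, pellet the nuclei gently and resuspend in fresh buffer, or try Otto's two-step method. Root tips or shoots grown in darkness are good fallback tissues.

Keep the internal standard and compare with a known diploid, since a 4C peak can reflect G2 or endoreduplication rather than mixoploidy. Even good histograms can miss single chromosome changes, so confirm suspected aneuploids by chromosome counts.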